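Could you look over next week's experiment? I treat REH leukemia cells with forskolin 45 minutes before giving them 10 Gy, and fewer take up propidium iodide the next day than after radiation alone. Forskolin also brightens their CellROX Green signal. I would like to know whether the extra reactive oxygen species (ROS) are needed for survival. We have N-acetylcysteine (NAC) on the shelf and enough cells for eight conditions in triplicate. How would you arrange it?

The standard test is to add NAC and see whether protection fades, and its weakness is that any killing by the drug pair also looks like fading protection. In B-cell precursor leukemia, that happens when NAC meets 8-CPT-cAMP or its EPAC-selective relative, and ascorbate is then needed. Your agonist is forskolin, which does not become lethal with NAC, so go ahead with what you have.

1. Prepare vehicle, forskolin, NAC and both drugs, each at 0 and 10 Gy.
2. Give NAC an hour before forskolin, and keep your usual interval before irradiation.
3. Read CellROX Green two hours after exposure and propidium iodide at 24 hours.
4. Look over the unirradiated wells as usual, then calculate radiation-specific killing for each treatment as 1 − (viability at 10 Gy / viability at 0 Gy).
5. Compare how far forskolin lowers that value with and without NAC.

If NAC reduces both ROS and protection, you have support for ROS dependence, which a second compatible scavenger can confirm. Expect the reversal to be partial, and keep your conclusion specific to forskolin.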